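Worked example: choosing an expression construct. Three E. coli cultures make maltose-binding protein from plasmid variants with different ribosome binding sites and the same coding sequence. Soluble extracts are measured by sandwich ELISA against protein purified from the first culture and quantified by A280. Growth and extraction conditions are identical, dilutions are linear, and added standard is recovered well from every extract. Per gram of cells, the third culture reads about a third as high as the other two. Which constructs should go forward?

The usual approach is to read every extract from one standard curve, and its weakness is the assumption that sample and standard give equal signal per nanogram. That can fail severalfold when they are different variants of a protein, even if each antibody alone binds both equally well. Capture may alter the detector's binding site in one variant, or glycosylation may change access to it. Linear dilutions would not reveal this, so such variants need to be checked against their own purified standards.

Here, however, the coding sequence is the same in all three plasmids. A ribosome binding site changes how often translation begins, and it is not part of the product. All three cultures make the same protein as the standard, in the same host and by the same process. One curve is therefore appropriate.

Fit a four-parameter logistic curve to the standard, interpolate the wells within its working range, multiply by the dilution factor and extract volume, and divide by cell mass. Accept the third culture's lower soluble yield, and take the first two constructs forward.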